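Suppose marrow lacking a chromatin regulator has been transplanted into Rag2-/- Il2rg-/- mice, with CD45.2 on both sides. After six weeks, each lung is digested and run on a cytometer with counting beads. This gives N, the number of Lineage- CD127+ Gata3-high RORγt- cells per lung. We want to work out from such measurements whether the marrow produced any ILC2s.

These hosts can contribute immature Gata3-high cells of their own to this gate. Hence N = H + U + M, where H counts host cells, M counts ST2+ CD25+ donor cells, and U counts other donor cells. A positive N therefore allows M = 0. Since the host cells lack ST2 and CD25, requiring both removes H and U, leaving M. Evidence for H is slim and varies between labs, so measure it in your own identically conditioned, untransplanted mice, confirming that their double-positive count is near zero. Only a clear excess over that count supports donor ILC2 production.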